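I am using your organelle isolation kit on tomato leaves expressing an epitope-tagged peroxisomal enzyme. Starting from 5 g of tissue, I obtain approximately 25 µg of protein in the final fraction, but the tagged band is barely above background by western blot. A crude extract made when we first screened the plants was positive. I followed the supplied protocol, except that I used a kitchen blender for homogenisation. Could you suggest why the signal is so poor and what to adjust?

The likeliest cause is the blender rupturing the peroxisomes and releasing your enzyme. Chop fresh leaves with a razor blade or grind briefly in a chilled mortar, using ice-cold isolation buffer with protease inhibitors. Resuspend pellets gently with a paintbrush, and use young leaves from plants darkened overnight to reduce starch.

Expression may also have fallen since screening, so first blot a fresh crude extract. If it is weak, choose another plant.

On the next prep, blot equal proportions of homogenate, supernatants and pellets for the tag and catalase, loading 5 to 10 µg of the final fraction separately. Both proteins in the first organelle spin's supernatant indicates breakage. If catalase pellets but the tag does not, suspect leakage or poor import, and check that the tag does not mask the targeting signal. If those checks find nothing and your tag is HA, the fusion might be imported but not persist, so load more before concluding that targeting failed.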